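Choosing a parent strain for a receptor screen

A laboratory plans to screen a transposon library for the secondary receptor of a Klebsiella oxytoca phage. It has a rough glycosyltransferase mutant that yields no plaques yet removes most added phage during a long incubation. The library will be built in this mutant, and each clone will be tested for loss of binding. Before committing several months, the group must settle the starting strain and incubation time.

The screen can find a second receptor only if that receptor accounts for binding in the starting strain. Roughness and plaque resistance do not establish this. Capsule mutants, including ΔwcaJ, may retain high-molecular-weight polysaccharide, and mutants that look alike can differ about tenfold in adsorption. A library in the wrong background might simply return more polysaccharide genes. Qualify the strain first, giving most attention to steps 3 and 4.

1. Assemble the wild type and at least two different capsule mutants, plus a spontaneous rough, resistant isolate if available.
2. Extract about 10⁹ CFU of each with hot phenol and water. Remove protein and nucleic acid, precipitate with ethanol, remove lipopolysaccharide (LPS) by ultracentrifugation, and dialyse.
3. Separate the extracts by 12% SDS-PAGE and stain with alcian blue. Compare size distributions, because rising LPS can mask falling capsule in a total sugar assay. Silver-stain LPS separately.
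4. Follow adsorption at matched densities, including samples at 10 and 60 minutes. Percent adsorbed equals 100 × (1 − free titre / time-matched cell-free titre). End assays on productive hosts before progeny emerge.
5. Record spots separately from plaques, since haze alone may reflect enzyme activity.
6. Complement the deletions and measure neighbouring gene expression, as one deletion can depress other transferases.

Proceed with a background that binds phage without detectable polymer, using an incubation long enough to give clear binding. If adsorption accumulates only in polymer-bearing mutants, suspend the screen and test that material with capsule antiserum or a specific depolymerase. A mutant that barely binds despite retaining LPS and candidate proteins suggests that those structures alone are insufficient.

The link between leftover polymer and binding is correlational, and findings vary among laboratories. It must therefore be checked in each phage and host pair, without assuming that every wcaJ mutant retains polymer.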